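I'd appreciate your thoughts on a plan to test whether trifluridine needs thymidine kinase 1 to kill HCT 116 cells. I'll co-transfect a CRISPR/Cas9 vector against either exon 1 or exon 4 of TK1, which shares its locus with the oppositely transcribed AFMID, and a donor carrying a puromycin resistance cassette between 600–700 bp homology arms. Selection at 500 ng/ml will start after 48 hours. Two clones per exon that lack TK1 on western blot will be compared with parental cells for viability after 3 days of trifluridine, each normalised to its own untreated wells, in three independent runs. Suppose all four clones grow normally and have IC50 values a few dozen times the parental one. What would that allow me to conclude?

The detail that stands out is AFMID. Because the two genes are transcribed in opposite directions from neighbouring starts, a cassette inserted in TK1 exon 1 could disturb AFMID expression as well. For that to mislead you, though, altered AFMID would have to cause the resistance in both sets of clones. The exon 4 insertion lies further from the shared promoter region and is much less likely to have the same effect, yet it gives the same phenotype. AFMID also encodes arylformamidase, an enzyme of tryptophan breakdown with no evident role in activating nucleosides, whereas TK1 directly phosphorylates trifluridine. It is not a credible explanation for a shift this large.

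The rest of the design supports the direct reading. Two different guides and four concordant clones make off-target cuts or clonal quirks very unlikely causes. Normal growth rules out apparent resistance from slower division, and selection with puromycin would not be expected to confer resistance to a thymidine analogue.

You could conclude that TK1 is required for normal trifluridine sensitivity in HCT 116 cells, and that losing it makes them a few dozen times more resistant in a 3-day viability assay while leaving ordinary growth intact. This fits TK1 being the main route of drug activation, with de novo thymidylate synthesis sustaining proliferation in its absence. The knock-outs still have a measurable IC50, so much higher concentrations retain some activity without TK1.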